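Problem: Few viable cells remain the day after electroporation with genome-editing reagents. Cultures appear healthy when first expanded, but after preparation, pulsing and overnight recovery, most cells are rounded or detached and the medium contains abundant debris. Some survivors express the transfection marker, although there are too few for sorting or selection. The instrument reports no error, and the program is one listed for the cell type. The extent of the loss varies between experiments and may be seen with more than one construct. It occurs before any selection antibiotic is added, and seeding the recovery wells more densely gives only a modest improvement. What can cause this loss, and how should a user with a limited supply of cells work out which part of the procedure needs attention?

The likeliest causes are plasmid toxicity (excess DNA or endotoxin), an overly harsh pulse, and stressful handling. Even listed programs can need adjusting.

Split one harvest into four small samples at your usual cell density, and count attached, live cells at 24 hours:

1. Plate cells directly. Loss implicates harvesting, so shorten trypsinization and spin at 100 to 200 g.
2. Hold cells in buffer without pulsing. Additional loss implicates the buffer or waiting, so use fresh buffer and finish within 10 minutes.
3. Pulse without DNA. If survival drops here, lower the voltage 10 to 20% or choose a gentler program.
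4. Pulse with your reagents. If only these die, halve the DNA and use endotoxin-free preparations below 10% of the volume.

If preparation includes overnight nocodazole, pulse untreated cells too, since arrested fibroblasts can die at normally safe voltages. This may not hold for your line, but if it does, lower the voltage or skip the arrest.

Recover in warm, antibiotic-free medium. If DNA remains toxic, switch to Cas9 ribonucleoprotein.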